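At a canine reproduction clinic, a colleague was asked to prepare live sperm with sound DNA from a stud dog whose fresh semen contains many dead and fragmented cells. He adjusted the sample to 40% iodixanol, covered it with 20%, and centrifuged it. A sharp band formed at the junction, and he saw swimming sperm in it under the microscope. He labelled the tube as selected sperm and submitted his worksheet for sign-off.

I would hold the sign-off, because rising out of 40% does not show that a sperm is healthy. In stallions, dead and DNA-fragmented sperm float at that density along with the good ones. The two part company near 30% (1.163 g/ml), and 40% is useful merely as a cushion. His tube had no layer that would make this distinction.

The horse figures are thinly supported and cannot be assumed for dogs, so the repeat begins with calibration.

1. Save some starting semen and measure its count, DNA fragmentation, viability, motility and morphology.
2. Centrifuge portions over single iodixanol layers spanning 20–60%. The lowest concentration at which sperm passage levels off becomes the cushion.
3. Test lighter layers, assaying the cells above and below each. Find one that holds up intact sperm while damaged sperm sink. This is the loading concentration, and it matters most. Find a still lighter one, through which good sperm sink, for the top.
4. Prepare those solutions. If dogs match horses, dilute 60% stock with isotonic buffer at 2:1 for the 40% cushion and 1:2 for the 20% top. Otherwise, adjust these and the following concentrations.
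5. Add one volume of warm extender to one of semen, then add two volumes of stock to reach 30%.
6. Build a 15 ml tube with 2 ml each of cushion, sample and top solution, in that order.
7. Run it at 1,000 × g at room temperature for 20 minutes.
8. Aspirate the surface band, where malformed cells are expected, then recover the 20%/30% interface without disturbing the band beneath.
9. Repeat the initial measurements on every band. Work out yield as band volume times concentration over sperm loaded.

He should be prepared to lose half the sperm or more. I would approve the label once the middle band improves on the starting semen and damage collects in the lowest band, although that would not demonstrate better fertility.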